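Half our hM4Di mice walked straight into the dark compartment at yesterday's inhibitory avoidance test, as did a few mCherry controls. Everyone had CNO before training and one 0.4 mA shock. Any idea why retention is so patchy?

You may have a real hM4Di effect on top of marginal training, since a single 0.4 mA shock often leaves a few controls failing. I'd check in this order:

1. Review shock reactions and measure the grid current. If delivery is sound, pilot 0.5 to 0.7 mA for 2 seconds in naive mice, choosing the lowest level that gives reliable avoidance.
2. Map expression blind to behavior. If the hM4Di mice that crossed have the best bilateral coverage, targeting probably explains the split.
3. Check dosing and training latencies. Give fresh CNO, typically 1 to 3 mg/kg, a consistent 30 minutes beforehand, and add vehicle groups to catch off-target effects.

Avoidance latencies are often bimodal anyway, so plan on 12 to 15 mice per group and use a log-rank test.

Memories formed under silencing sometimes need it again for recall. That may not hold for your circuit, so before perfusing, retest both groups in the same apparatus on CNO and vehicle, counterbalanced.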